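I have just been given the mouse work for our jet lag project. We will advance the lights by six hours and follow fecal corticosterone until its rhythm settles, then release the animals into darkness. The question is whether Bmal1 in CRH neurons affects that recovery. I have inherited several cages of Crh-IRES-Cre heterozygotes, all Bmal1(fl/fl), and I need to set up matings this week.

I would normally mate these to Cre-negative partners, but one Cre copy can leave BMAL1 in paraventricular CRH neurons, so normal recovery would tell me nothing. I will intercross them and use the Crh(Cre/Cre) quarter as knockouts, genotyping both Crh alleles. To catch side effects of the knock-in, I will also raise Crh(Cre/Cre); Bmal1(+/+) controls and rethink if they are abnormal. Findings vary between labs, so before expanding I need to co-stain CRH and BMAL1 at both Cre doses and see the loss for myself.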